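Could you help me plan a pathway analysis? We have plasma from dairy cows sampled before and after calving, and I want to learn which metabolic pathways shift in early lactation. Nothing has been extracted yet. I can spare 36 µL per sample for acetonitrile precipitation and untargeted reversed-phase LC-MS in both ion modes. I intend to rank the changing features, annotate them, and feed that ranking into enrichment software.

The usual approach adds acetonitrile straight to plasma, which can weaken and scatter the signals behind your ranking, probably because bound metabolites precipitate with their carriers. Instead, mix each 36 µL with 4 µL of 10% formic acid, reaching 1% (v/v). After a brief, fixed time on ice, add 160 µL of cold acetonitrile. Intensity should rise in both modes, and precision mostly in positive mode. Smaller doses underperform, and acidifying finished extracts will not help. Gains may vary and some amino acids can drop, so try pooled plasma both ways before committing.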